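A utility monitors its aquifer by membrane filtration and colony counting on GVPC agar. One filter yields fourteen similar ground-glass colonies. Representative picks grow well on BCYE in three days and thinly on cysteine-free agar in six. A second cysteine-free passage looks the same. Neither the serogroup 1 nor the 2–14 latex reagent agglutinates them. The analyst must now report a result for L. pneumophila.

Question 1. Do the two confirmation results justify "not detected"?

Answer. They do not, because one L. pneumophila strain can both grow weakly without cysteine and be latex-negative. These traits belong to the organism, so they can mislead on filters as well as in culture trays. The second passage argues against nutrient carryover but does not establish identity.

Question 2. What should the analyst do next?

Answer. She should record presumptive L. pneumophila and run representative colonies in duplicate by MALDI-MS. An L. pneumophila match with at least one score above 2.00 confirms the species, as does a positive mip qPCR. "No identification" decides nothing, and she should test other colonies before dismissing the filter. If neither method is available, the result remains presumptive.

Question 3. What qualifications belong in the report?

Answer. She should describe the atypical reactions and, if her prescribed method requires cysteine dependence, give that result beside the species identification. The pattern is known from limited groundwater evidence, possibly one strain, so it cannot replace identification of her own isolates.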